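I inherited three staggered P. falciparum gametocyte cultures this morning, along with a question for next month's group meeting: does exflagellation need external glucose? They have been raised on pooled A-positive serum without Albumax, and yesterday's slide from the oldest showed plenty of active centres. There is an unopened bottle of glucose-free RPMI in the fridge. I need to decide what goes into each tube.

Each centre I count will reflect both available glucose and, apparently, some unidentified serum ingredient. If I drop serum, even my glucose-fed tubes become unpredictable. Keeping 10% supplies around 500 µM glucose, enough to conceal any dependence.

I'll therefore use 0.1%, or 20 µL in 20 mL buffered, glucose-free RPMI. Assuming 5 mM serum glucose, that adds 5 µM against a half-maximal requirement near 100 µM. Half the batch gets 2 g/L glucose.

Each sample gets three quick, equally timed 37°C washes in its own medium, serum included, then room-temperature activation in that medium with 100 µM xanthurenic acid. At 20 minutes I'll count centres, ignoring merely rounded cells, relative to the same culture with glucose and 10% serum.

Support for 0.1% comes from just one strain, so I'll titrate our pool from 10% through 0.1% to zero in all three cultures. I want a level giving consistently full activity with glucose and none without.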